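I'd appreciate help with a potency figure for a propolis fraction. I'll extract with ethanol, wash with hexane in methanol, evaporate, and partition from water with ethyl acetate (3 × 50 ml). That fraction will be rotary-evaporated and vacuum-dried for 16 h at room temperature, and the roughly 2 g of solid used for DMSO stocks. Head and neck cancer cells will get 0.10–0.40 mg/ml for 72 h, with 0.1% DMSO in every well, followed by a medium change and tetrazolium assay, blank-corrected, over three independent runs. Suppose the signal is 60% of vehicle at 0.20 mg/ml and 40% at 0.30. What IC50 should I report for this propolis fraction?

Your two readings sit equally either side of 50%, so the IC50 lies about midway between them. Linear interpolation gives 0.25 mg/ml, and interpolation on a log concentration scale gives 0.245 mg/ml.

Residual ethyl acetate could in principle inflate that potency, since resinous extracts can hold solvent and your DMSO control would not contain any. For it to matter, though, the cells would need to see something in the millimolar to tens of millimolar range. Suppose, generously, that 5% of the solid were still ethyl acetate after 16 hours under vacuum. At 0.30 mg/ml of extract, the wells would contain 15 µg/ml, or roughly 0.17 mM. That is about 0.002% by volume, some sixty times less than your DMSO, and it would fall further through evaporation and hydrolysis at 37 °C. It could not plausibly account for losing half the signal. Even as dead weight, it would shift the concentration by only 5%.

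The effect can therefore be credited to the propolis fraction. For the final figure, fit the full concentration series from each run and give the geometric mean of the three estimates with a confidence interval, stating the cell line and that the endpoint is tetrazolium reduction relative to 0.1% DMSO. On the values you give, report an IC50 of about 0.25 mg/ml (250 µg/ml) at 72 hours.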